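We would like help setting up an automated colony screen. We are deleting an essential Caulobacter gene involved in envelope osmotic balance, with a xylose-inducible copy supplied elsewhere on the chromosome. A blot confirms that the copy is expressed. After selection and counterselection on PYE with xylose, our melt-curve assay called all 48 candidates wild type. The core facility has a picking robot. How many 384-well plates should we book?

Hold off on the robot and try another construction medium first. Your target resembles opgH, whose depletion strains can be unrecoverable in low-osmolarity PYE yet grow well there with inducer once built. Extra picking is unlikely to rescue a yield near zero.

Repeat the build in M2G with xylose, using it for every broth and plate from transformation onward, and allow three to five days per plating. The benefit is unproven for your gene, so run PYE with xylose alongside. Genotype about 24 candidates from each. If both fail, check whether your induced copy really complements.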